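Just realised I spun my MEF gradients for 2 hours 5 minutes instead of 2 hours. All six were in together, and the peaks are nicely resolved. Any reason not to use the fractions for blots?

No, go ahead and use them. Five extra minutes is only about 4% more spin, so everything will have moved very slightly further down the tube. All six had the same run and the peaks are well resolved, so they are directly comparable.

Note the actual time, and assign fractions from each tube's own trace when comparing with earlier runs, as a peak may have shifted into the neighbouring fraction.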